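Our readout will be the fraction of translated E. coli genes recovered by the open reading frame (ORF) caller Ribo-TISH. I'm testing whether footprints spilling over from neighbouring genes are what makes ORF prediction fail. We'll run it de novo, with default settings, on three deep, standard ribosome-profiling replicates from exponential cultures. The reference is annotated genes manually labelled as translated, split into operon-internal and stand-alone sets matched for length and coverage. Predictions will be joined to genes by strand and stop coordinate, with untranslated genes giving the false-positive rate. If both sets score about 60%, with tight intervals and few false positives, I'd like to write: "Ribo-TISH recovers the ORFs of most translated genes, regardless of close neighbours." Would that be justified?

What counts as a recovery here is a prediction sharing a strand and stop coordinate with a translated gene. That fixes the reading frame and the 3′ end, so I need to see what else could produce 60% in both sets.

Indiscriminate calling would also hit untranslated genes, and few false positives argues against that. Length and coverage could mask a neighbour effect, but both are matched. Tight intervals limit how large a difference noise could hide. Weak triplet periodicity in bacterial footprints might explain the missing 40%, but wouldn't invalidate the hits, and 60% is fairly called "most".

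An ORF also has a start, though, and the join never looks at it. A gene usually contains several in-frame candidate starts sharing one stop. A truncated call, an extended call and the correct ORF therefore all score identically. Standard profiling doesn't deliberately trap initiating ribosomes, so I can't assume the caller chooses correctly. The untranslated genes won't expose this either, because the error occurs within truly translated genes.

Could that affect the neighbour comparison? Footprints from an upstream gene spill over at the next gene's start, exactly the end I'm not scoring. Operon-internal genes could have many more wrong starts and still tie with stand-alone genes at 60%. I don't know that they do, but both "recovers the ORFs" and "regardless of close neighbours" depend on it. Checking needs only the same predictions, with no new sequencing.

So the sentence wouldn't be justified yet. I'd rescore both sets requiring start and stop to match the annotation, using one call per stop chosen without reference to the annotated start. Until then, I'd write: "Ribo-TISH detected translation in the annotated frame for about 60% of translated genes in both operon-internal and stand-alone sets; start-site accuracy was not assessed."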